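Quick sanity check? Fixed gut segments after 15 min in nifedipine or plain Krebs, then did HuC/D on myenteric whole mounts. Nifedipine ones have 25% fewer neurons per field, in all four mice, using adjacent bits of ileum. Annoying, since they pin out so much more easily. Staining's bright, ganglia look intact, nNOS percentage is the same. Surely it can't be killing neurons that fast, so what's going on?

Most likely you have the same neurons spread over a larger area. Nifedipine blocks L-type calcium channels and relaxes the smooth muscle, so the tissue pins out further and each field contains less of the plexus. The easier pinning is the giveaway. A 25% drop in density needs a third more area, which is only about 15% more stretch in each direction. Bright staining, intact ganglia and an unchanged nNOS fraction all fit, and killing and clearing a quarter of the neurons in 15 minutes isn't plausible.

You can check on the slides you already have. Count neurons per ganglion, blind to treatment, and measure the spacing between ganglia or ganglionic rows. Stretch predicts similar numbers per ganglion, with the ganglia further apart. Ileal ganglia tend to run into one another, so set a boundary rule first, such as a gap of more than two cell diameters. If the preparations include the whole circumference, you can also count a complete strip from one mesenteric edge to the other. That removes circumferential stretch, although any lengthwise difference remains.

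Next time, measure or mark equal lengths on the segments before they go into either solution, then record the pinned length and width before fixing. Multiply density by the final area between the marks to get neurons per original length of gut. I'd expect the difference to disappear. If some survives, check whether the peels are equally complete and whether you sampled the same positions around the circumference.

For routine work, keep the nifedipine, since it gives you flatter preparations and removes variable muscle tone. Around 1 µM is usual, with the stock protected from light. Just use it for every group, pin consistently, and avoid pooling raw densities with your plain Krebs samples.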